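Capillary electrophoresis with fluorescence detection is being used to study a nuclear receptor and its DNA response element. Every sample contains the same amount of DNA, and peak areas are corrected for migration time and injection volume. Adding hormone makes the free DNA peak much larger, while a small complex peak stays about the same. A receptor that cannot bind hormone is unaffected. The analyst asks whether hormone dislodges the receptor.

The complex peak holds steady while free DNA grows.

1. Where could that DNA come from? Hormone may prevent precipitation that kept DNA from reaching the detector. Divide each peak by a DNA-only run's total and see whether the missing fraction shrinks.

2. Does the mutant prove release? No, because preventing precipitation would also require hormone binding.

3. What would establish weaker binding? Titrate centrifuged samples in solution, under conditions where little pellets, with no ligand, saturating hormone, and a nonbinding analogue. Hormone must raise Kd clearly beyond replicate uncertainty and the analogue's effect.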